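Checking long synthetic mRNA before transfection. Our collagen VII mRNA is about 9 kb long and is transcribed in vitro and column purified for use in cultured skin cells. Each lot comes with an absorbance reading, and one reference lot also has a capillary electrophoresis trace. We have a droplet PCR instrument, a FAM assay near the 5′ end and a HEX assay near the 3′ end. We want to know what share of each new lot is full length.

Use one-step RT-ddPCR, which reverse transcribes the RNA inside the droplets, and calculate Poisson-corrected linkage between the two ends.

1. Load RNA directly into the one-step mix. Both ends of an intact molecule then enter one droplet before any copying begins. Making cDNA in a tube with hexamers or oligo(dT) can lose about half the linkage at this length, because partial copies look like broken RNA.
2. Include the reference lot. Either workflow can miss a region and make intact RNA look fragmented. One-step can come close to electrophoresis on purified synthetic RNA, but labs' results differ for unknown reasons.
3. Run a dilution series, aiming for fewer than 20% of droplets positive for any target, so that unrelated fragments seldom meet.
4. Include full-length DNA to check the assays independently of reverse transcription. Partial patterns below about 6% are achievable.
5. Generate droplets, seal, reverse transcribe, cycle and read.
6. Record the fractions of all droplets negative for FAM (qF), negative for HEX (qH) and negative for both (q0). Linked molecules per droplet equal ln[q0/(qF × qH)], which discounts chance pairings.
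7. Divide by −ln(qH) to obtain the intact share of molecules carrying the 3′ region. Sequence outside the two assays remains unverified.
8. Compare the reference result with its electrophoresis value before judging new lots. A large shortfall calls the workflow into question.

Validate again before adding regions, since one-step reportedly struggles with four, although that warning lacks published data. Overlapping cellular transcripts up to about 3 kb call for a different preparation. For those, make cDNA in a tube with SuperScript IV and one gene-specific 3′ primer, and then partition it.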